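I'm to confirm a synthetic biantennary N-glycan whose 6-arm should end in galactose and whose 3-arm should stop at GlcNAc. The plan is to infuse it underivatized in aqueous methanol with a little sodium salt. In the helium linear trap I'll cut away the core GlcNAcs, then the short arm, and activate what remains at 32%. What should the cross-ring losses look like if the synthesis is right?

I could draw the final ion and look up its linkage, but the drawing omits how it got there. Tabulated intensities are observations on ions made in particular ways, and they may not carry over to the same connectivity reached differently.

My mannose will still be 3,6-branched when it becomes the reducing end, and only afterwards lose its 3-arm. The usual 1→6 figures, 5:3.5:1 for losses of 60, 90 and 120 Da, don't cover that case. I couldn't deduce the change, since its mechanism is unknown, but the 90-to-60 ratio is known to roughly double. Unprepared, I might tell the chemists that they had extended the wrong arm.

My prediction is therefore about 4:6:1, with the middle value anywhere from 5 to 7. The correct, pure product should have the 90 Da loss as its tallest cross-ring peak. I'll question the batch if that loss runs above this range, and call the linkage 1→3 only if it reaches five times each of the others. While the sample is still spraying, I'll reselect the intact glycan, take off the short arm before the core, and check for about 5:3.5:1.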